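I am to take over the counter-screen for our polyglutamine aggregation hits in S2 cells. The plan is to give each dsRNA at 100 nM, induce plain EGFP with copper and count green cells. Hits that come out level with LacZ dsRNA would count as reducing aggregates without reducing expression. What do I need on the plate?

LacZ dsRNA can itself depress EGFP under these conditions, so a hit level with it could be suppressing expression too. I need untreated cells, buffer alone and an unrelated dsRNA without predicted off-targets alongside it, with matched preparation, dose and induction. I'll read percent positive and brightness in three independent runs. Swapping a bad control has precedent, though no head-to-head proof that it cures the bias. If LacZ alone is low, I'll switch to the unrelated dsRNA and retest the retained hits for both EGFP and aggregation.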